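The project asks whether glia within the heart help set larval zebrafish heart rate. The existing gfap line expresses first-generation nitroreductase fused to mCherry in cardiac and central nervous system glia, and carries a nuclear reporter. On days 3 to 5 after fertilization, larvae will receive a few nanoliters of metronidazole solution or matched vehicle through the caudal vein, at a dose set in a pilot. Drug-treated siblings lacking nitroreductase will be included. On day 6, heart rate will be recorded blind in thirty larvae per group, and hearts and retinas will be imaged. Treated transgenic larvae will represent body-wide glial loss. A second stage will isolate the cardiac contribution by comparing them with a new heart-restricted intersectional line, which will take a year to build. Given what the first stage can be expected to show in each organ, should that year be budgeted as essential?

First-generation nitroreductase is inefficient, and ablation usually requires bathing larvae in roughly 5 to 10 mM metronidazole for many hours. The drug dissolves in water to only about 60 mM. A few nanoliters spread through a larva of a few hundred nanoliters will therefore give around 1 mM or less, falling as it escapes into the water. A pilot can adjust the dose, but cannot lift that ceiling very far.

Where might enough drug arrive? Blood from the caudal vein returns directly to the heart, so cardiac glia sit beside each injection at its most concentrated. The retina and brain receive it after dilution. Metronidazole crosses the blood-brain barrier readily, but entry is of little use if exposure is too weak and brief. I expect central glia to be largely spared, with any substantial loss concentrated in the heart. I am less sure of cardiac killing than of central sparing, because that first passage is short.

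This changes what the treated larvae represent. The siblings lacking nitroreductase control for drug toxicity, vehicle controls for the injection, and blind recording protects the heart rates, but none makes the ablation body-wide. If injection already confines loss to the heart, the new line would reproduce much the same lesion. Similar heart rates in the two stages could then be read as showing that central glia contribute nothing, when they had never been removed. If neither organ loses glia, the immediate problem is the ablation method, which narrower expression would not fix.

The planned images can distinguish these outcomes, and the nuclear reporter allows cells to be counted without relying on mCherry brightness. An intact retina is only indirect evidence about the circuits governing heart rate, however, so I would also count glia in the hindbrain and spinal cord of the same larvae.

I would not budget the year as essential. The first stage may itself supply the cardiac test, and I would hold the new line as a contingency, chiefly for the less likely finding that central glia die too.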